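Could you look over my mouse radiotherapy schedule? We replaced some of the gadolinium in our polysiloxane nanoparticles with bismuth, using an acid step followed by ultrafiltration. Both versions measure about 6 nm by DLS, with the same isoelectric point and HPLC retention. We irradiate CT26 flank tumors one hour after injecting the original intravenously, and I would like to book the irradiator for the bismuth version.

Hold the booking, because those matches do not establish equal clearance. Processing may remove the smallest particles, and DLS can miss a 1–2 nm shift that sharply slows kidney filtration at this size.

Compare both versions by Taylor dispersion analysis. Whatever it shows, inject each at treatment dose and measure metals in blood, tumor and neighboring tissue at 1, 4 and 24 hours and 7 days, with at least three mice per point. Irradiate when blood and neighboring levels have fallen while tumor content stays high. Going earlier risks amplifying the dose in healthy tissue.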